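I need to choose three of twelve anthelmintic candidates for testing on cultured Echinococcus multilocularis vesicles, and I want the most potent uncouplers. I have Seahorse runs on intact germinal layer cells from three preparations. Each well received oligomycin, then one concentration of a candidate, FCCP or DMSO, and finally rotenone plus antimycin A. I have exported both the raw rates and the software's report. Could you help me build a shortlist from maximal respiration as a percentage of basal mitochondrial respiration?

Look at the end of the raw traces before ranking anything. The report subtracts the oxygen consumption rate (OCR) left after rotenone plus antimycin A, but these cells can ignore both inhibitors while still responding to uncouplers. Basal mitochondrial respiration then comes out near zero, and dividing by it would rank your candidates largely by noise.

This insensitivity rests on one laboratory's observation, so compare the inhibitors with vehicle and verify your stocks on mammalian cells. A clear fall to a plateau justifies the subtraction. Otherwise, proceed as follows.

1. Take each well's uncorrected OCR just before and after the candidate or control injection, and calculate (after − before) / before. The denominator must be well above cell-free background.
2. Compare candidates with DMSO and FCCP on the same plate, across all three preparations.
3. Record each candidate's peak increase and the concentration producing it, since equal peaks can conceal different potencies.
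4. Stain treated cells with TMRE to check for loss of mitochondrial membrane potential.

Advance the three that reproducibly raise OCR at the lowest concentrations and also reduce TMRE fluorescence.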